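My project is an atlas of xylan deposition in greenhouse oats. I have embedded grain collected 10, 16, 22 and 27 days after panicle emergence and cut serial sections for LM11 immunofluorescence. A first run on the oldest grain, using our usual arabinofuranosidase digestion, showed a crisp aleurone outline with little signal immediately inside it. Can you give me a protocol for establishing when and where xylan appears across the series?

Fluorescence appears where a wall contains xylan and the antibody can reach its backbone. Access varies between neighboring tissues. Your digestion removes arabinose, but three or four layers under the differentiated aleurone remain concealed, probably by acetylation. They label strongly after NaOH, so build the atlas from alkali-treated sections.

1. At every age, assign adjacent sections to NaOH, arabinofuranosidase or buffer only. Add a lichenase set to test obstruction by mixed-linkage glucan.
2. Cover the sections with 2 M urea for 30 minutes to swell the walls. Wash well with PBS.
3. Give each set its treatment. For NaOH, begin with 0.1 M for 30–60 minutes at room temperature. Vary strength and duration, adopting the mildest combination that brings labeling to a plateau with sections whole and attached.
4. Return to neutral pH with PBS, typically in three five-minute washes.
5. Block for 30 minutes using PBS containing 1% BSA.
6. Apply LM11 in that buffer for an hour or more at room temperature, followed by a night at 4 °C. Wash and add your fluorescent secondary as usual.
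7. On additional unmasked sections, digest with xylanase or use LM11 preabsorbed with wheat arabinoxylan. Both controls should be blank.
8. Hold imaging settings constant and compare each region, especially the subaleurone. A brighter aleurone says nothing about access next door.

Repeat the full comparison at all four ages, since hidden xylan can make deposition seem more than a week later than it is. Walls still cellularizing may stay negative after the enzyme, so judge them only after alkali too. Weak maternal tissue labeling, or chemically detectable xylan in a dark region, suggests that masking persists.

This approach rests on qualitative images. Record location and timing without converting brightness into content. Because NaOH also loosens walls and cleaves ferulate esters, present acetylation as a likely explanation only.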